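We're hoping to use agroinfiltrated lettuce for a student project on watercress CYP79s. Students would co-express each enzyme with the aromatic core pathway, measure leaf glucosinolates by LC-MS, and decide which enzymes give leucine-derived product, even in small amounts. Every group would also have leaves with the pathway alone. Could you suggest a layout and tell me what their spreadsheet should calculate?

Build the sheet around measured concentrations, with no automatic blank correction. In Nicotiana benthamiana, the background of leucine-derived 2-methylpropyl glucosinolate disappears when CYP79A2 is added, so deducting it can conceal weak activity. That hasn't been established for lettuce, but you lose nothing by preserving the original values.

Give every group a CYP79A2 treatment too, as an active enzyme that doesn't use leucine. Equalize downstream strains and doses, and measure each product in both controls, down to well below any background. Put the pathway name at the top and the three treatments in adjacent columns.

With M as the candidate average and B as the pathway-alone average, use M − B when B is undetectable or tiny beside M. Otherwise, display MAX(0, M − B) and M as the limits of the enzyme's contribution, before sampling error and provided it doesn't increase the lettuce's own production.

Have students enter "increases product" when M significantly exceeds B, and "unresolved" when a detected signal is indistinguishable from B.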